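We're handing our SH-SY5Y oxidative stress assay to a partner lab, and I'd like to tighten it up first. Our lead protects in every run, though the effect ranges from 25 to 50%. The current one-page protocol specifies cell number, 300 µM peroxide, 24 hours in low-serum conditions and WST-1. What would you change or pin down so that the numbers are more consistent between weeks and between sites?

I'd first pin down the peroxide exposure each cell actually gets. Protection in every run is encouraging, and much of the spread probably reflects how hard 300 µM hits that week. Plot past protection against peroxide-only viability to check, then specify the following.

1. Peroxide preparation. Dilute a refrigerated 30% stock fresh each day, verify it at 240 nm (extinction coefficient 43.6 per M per cm), and dose within five minutes of mixing into medium.

2. Challenge medium. Name the exact product, supplements, serum percentage, shared serum lot, well volume and when cells go into it. Prefer a pyruvate-free formulation, because pyruvate consumes peroxide. Check any medium change with the lead itself at matched injury, since a compound may protect in Neurobasal-A with antioxidant-free B27 yet do little in low-serum DMEM, while NAC works in both.

3. Cell state. Share one mycoplasma-tested frozen bank and stay within about ten passages of thawing. Fix the counting method, confluence at harvest, time from seeding to treatment and any differentiation schedule.

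4. Injury level. Have each site run three kill curves and choose the dose leaving 40 to 60% viability. Recalibrate with new lots, and use three bracketing doses if drift persists.

5. Lead handling. Supply one batch in single-use aliquots, and state the final DMSO, pretreatment time and whether it stays on during challenge.

6. Plate layout. Fill edge wells with PBS and use six wells each for vehicle, peroxide alone and a reference protectant, such as 1 to 2 mM neutralized NAC. Include lead-only wells and cell-free blanks containing the lead.

7. Readout. Add WST-1 in fresh medium to limit interference. Fix an incubation time within the linear range, typically 1 to 2 hours, and read at 450 nm against about 650 nm.

8. Analysis. Report protection as 100 × (treated minus peroxide) / (vehicle minus peroxide). Agree on pass criteria beforehand, such as injury within range, control CVs below 15% and clear NAC rescue.

Before handover, have a colleague run it from the document alone to expose unwritten habits. Then compare three independent dose-response curves for the lead at each site, aiming for EC50s within two- to threefold.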